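What can an error bar leave out?

Ecologists infer how plankton feed by matching seawater RNA to a reference database. Changing databases can erase a seasonal switch, probably because reference gaps resemble silent genes. Resampling the reads never reveals this.

Geneticists testing for weak interbreeding, with one sequence per species, can get agreement among small species sets and then lose it on adding species. In both fields, repetition leaves an influential choice untouched.

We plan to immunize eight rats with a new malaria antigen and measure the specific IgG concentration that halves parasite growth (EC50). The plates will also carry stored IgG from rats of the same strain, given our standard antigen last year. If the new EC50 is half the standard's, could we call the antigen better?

Each antigen gets one cohort, as an analysis gets one database. Scatter among its rats omits whatever they all share, so the interval may be too narrow and the improvement illusory.

Limited rabbit evidence shows identical vaccines giving two- to threefold different EC50s between cohorts, for unknown reasons. In rats this is a suspicion. Unlike a database choice, it cannot be tested by reworking existing material.

1. Randomize one batch among the new antigen, the standard on its original regimen, and negative controls.
2. Compare antigens using only these animals.
3. Check archived samples against their original values for drift or storage damage.
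4. If they hold, check them against the fresh standard group. A gap suggests a cohort or vaccine-lot effect.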